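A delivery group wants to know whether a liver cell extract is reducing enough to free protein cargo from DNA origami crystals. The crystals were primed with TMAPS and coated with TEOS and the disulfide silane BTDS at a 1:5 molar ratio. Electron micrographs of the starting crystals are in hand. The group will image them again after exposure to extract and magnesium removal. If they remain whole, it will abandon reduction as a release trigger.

**Question 1. Would intact crystals justify abandoning the trigger?**

They would not. That decision assumes the coating can be opened by reduction because most of its feed was BTDS. However, TEOS can control a coating's behavior even when outnumbered five to one. It probably condenses into a permanent framework while the bulkier BTDS lags behind. These crystals could therefore survive a strongly reducing extract, and the group would blame the biology for a property of its recipe.

**Question 2. How should the group prepare crystals that can answer its question?**

It should use BTDS with no TEOS, supplying plenty to make up for slower deposition. To 40 µL of crystals at 30 nM monomers, it should add 0.75 µL of TMAPS diluted 1:9 in methanol and shake at 4°C for 30 minutes. About 1.9 µL of undiluted BTDS follows. The sample is brought to room temperature in stages over roughly eight hours and shaken overnight.

**Question 3. What must be shown before the extract result is interpreted?**

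The coating must both protect and respond to a known reductant. Portions spend three hours with or without fresh 10 mM glutathione, are washed, and then spend at least three hours in magnesium-free Tris-acetate-EDTA alongside bare and TEOS-coated crystals. Micrographs should show breakup only in the bare and reduced BTDS samples. Failure of the unreduced sample calls for more BTDS and longer growth.

Extract can then replace glutathione, with the chelation step retained because reduction may leave weakened crystals standing. Survival now says something about the extract, although cargo release still needs its own measurement. Evidence on blends is sparse and inconsistent across labs, so check the original crystals against pure glutathione as well.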